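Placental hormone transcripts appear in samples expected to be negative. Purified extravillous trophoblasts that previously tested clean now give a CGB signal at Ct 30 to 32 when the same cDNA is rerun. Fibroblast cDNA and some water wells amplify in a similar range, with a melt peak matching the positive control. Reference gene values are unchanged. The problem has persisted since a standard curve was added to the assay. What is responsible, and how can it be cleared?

The likeliest cause is contamination with the CGB standard or its PCR product. Positive water wells with the correct melt peak indicate real template, and the timing implicates the standard curve. Patchy positives suggest aerosols or a contaminated pipette, although trace contamination of water or primers can look the same.

Discard opened water, working primers and master mix. Clean benches, racks and pipette exteriors with fresh 10% bleach for 10 to 15 minutes, then rinse with water, as ethanol does not destroy DNA. Use filter tips and setup pipettes that have never handled standards or products.

Next, run at least eight water wells with fresh reagents and no standards, alongside the suspect cDNAs. If only the cDNAs amplify, those tubes are contaminated and should be remade from RNA, with no-RT controls. If water still amplifies, reorder the primers and set up in another room. If everything is clean until the standards return, transfer is happening during loading.

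To prevent recurrence, dilute standards in a separate area, cap the curve at about a million copies per well, and add them last with the sample wells covered. Spin tubes before opening, and keep finished plates sealed. A dUTP/UNG mix limits future amplicon carryover but will not remove plasmid or synthetic standards. Repeat any affected runs in which low CGB expression mattered.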